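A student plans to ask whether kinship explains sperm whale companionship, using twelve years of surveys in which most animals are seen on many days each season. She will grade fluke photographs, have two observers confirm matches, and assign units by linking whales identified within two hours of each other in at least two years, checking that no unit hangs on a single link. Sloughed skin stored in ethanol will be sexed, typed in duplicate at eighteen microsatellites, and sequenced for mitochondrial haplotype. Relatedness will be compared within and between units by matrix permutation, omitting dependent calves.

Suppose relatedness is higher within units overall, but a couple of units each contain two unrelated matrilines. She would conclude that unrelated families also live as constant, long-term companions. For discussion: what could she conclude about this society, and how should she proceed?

Let's start with a whale at the surface and see how she becomes a member of a unit. Her fluke could be mismatched, but graded photographs and two observers make that an unlikely source of whole extra families. Her genotype could be miscalled, but duplicate typing at eighteen loci limits that, and mitochondrial haplotypes provide a separate check. Sloughed skin can drift between neighbours, although repeat samples and sexing help expose mistaken ownership. Omitting dependent calves removes the most trivial source of high relatedness.

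The larger difficulty comes when we turn sightings into links. Sperm whale families join other families for hours or days, sometimes with preferred partners. Two separate families need only be identified within two hours of each other once in each of two years to become one unit. With twelve years of frequent sightings, that threshold is easily crossed. Requiring more than one link does not protect us, because a single meeting connects many pairs at once.

We have also discarded every day on which those families were apart. Two matrilines that always travel together and two that met twice can receive the same label, and occasional meetings would produce exactly the mixed units she finds. The overall kinship result is less vulnerable, since merging unrelated families should dilute relatedness within units rather than inflate it.

She can conclude with reasonable confidence that kinship helps structure companionship, but there is a substantial risk that the mixed units are separate families joined by her rule. I would add one analysis using the existing photographs. For each mixed unit, we calculate, year by year, the proportion of well-sampled days on which the matrilines were together, and compare it with the same measure within each matriline. If the values are similar and stay high across years, constant companionship between unrelated families is well supported. If each family often appears without the other, she should describe them as separate units that sometimes associate.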